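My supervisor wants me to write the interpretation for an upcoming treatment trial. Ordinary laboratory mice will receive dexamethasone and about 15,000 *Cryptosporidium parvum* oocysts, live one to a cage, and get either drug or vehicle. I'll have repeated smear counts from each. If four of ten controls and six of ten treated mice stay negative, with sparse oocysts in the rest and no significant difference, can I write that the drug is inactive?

I need to look at the controls before judging the drug. Counts that sparse would leave almost nothing to reduce, so an active drug and a useless one could look alike. They are also what I should expect from this housing. Roughly a third or more of isolated mice in this model are smear-negative, and counts are far below those in groups. I couldn't call the six treated negatives cures, either.

An informative trial needs mice kept four to a cage from start to finish, with several cages randomly allotted to each arm. I'd take pellets directly from each animal on several days, average its counts, and run the comparison on cage means. To size it, I'd multiply the requirement for independent mice by 1 + 3ρ, where ρ is the correlation among cagemates. The planning figures must come from grouped controls, since the isolated animals would mislead me.

Given that result, I'd write "inconclusive because controls shed too little" and request a repeat in fours.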